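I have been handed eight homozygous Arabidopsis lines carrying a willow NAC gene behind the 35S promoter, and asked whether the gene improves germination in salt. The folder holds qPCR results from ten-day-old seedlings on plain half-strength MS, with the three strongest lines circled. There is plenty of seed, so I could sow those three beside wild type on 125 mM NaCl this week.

A quick negative could make me dismiss a protective gene whose transcript simply fades on salt. Even with 35S, stress can alter transcription and RNA stability. I don't know how often that matters, so I'll check.

I'll sow all eight lines and wild type with and without 125 mM NaCl, harvesting three independent pools each at 60 hours. Using salt-stable references, I'll calculate ΔCt = Ct(transgene) − mean Ct(references) and choose the lowest values on salt. If expression drops across independent lines, I'll report any lack of tolerance as inconclusive.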